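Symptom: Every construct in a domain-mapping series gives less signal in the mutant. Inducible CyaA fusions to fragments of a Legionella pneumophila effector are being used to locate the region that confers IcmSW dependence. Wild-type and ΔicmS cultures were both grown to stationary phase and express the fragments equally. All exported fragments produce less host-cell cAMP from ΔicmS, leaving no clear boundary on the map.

Scoring every fragment as adaptor-dependent could mistake a damaged transporter for a property of the cargo. On entering stationary phase, ΔicmS cells degrade the coupling protein DotL, lowering even IcmSW-independent export. Wild-type cells of the same age keep theirs.

Repeat the series with IPTG added in early exponential phase. Collect both strains roughly 2.5 hours later, in late exponential phase, while a blot still shows equal DotL. Dot/Icm already functions then. Include the independent effector RalF, and collect sooner if its export still drops in the mutant despite equal expression.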